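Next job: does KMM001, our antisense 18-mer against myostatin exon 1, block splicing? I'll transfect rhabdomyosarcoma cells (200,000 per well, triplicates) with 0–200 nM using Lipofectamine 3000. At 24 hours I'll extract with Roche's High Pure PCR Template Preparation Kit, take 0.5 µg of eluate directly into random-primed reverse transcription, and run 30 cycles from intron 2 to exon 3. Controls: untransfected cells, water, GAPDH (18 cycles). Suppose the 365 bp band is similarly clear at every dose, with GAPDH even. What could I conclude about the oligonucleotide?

The High Pure PCR Template kit is designed to purify genomic DNA, and I have no DNase step. Primers in intron 2 and exon 3 will give the same 365 bp product from the myostatin gene as from its unspliced transcript.

The amount matters here. If the 0.5 µg is mostly DNA, it represents roughly 75,000 diploid genomes, and even a tenth of that gives a clear band in 30 cycles. Any pre-mRNA that copurifies would add to a large signal that the oligonucleotide cannot change. Even GAPDH bands would not validate the myostatin signal, since they could come from copurified RNA or from genomic pseudogenes. The water control only checks the reagents.

I could therefore conclude nothing about KMM001, because I would expect a constant band whether or not it blocks splicing. I'll switch to an RNA isolation kit, treat with DNase and include reactions without reverse transcriptase. I'll also amplify from exon 1 to exon 3, where a splicing block should reduce the correctly spliced product as the dose rises.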